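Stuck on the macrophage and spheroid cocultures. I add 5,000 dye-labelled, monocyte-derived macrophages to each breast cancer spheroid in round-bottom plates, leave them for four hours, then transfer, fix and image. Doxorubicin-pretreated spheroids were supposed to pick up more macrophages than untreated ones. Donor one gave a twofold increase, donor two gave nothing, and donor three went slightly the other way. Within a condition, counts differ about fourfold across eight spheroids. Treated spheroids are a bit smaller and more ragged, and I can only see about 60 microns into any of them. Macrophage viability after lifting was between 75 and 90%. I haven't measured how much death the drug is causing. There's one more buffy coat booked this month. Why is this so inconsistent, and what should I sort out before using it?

My best bet is that assay noise is swamping any effect. With fourfold scatter and three donors, you can't yet separate that from donor biology. I'd sort out these, in order:

1. Confirm the drug effect. Try roughly 0.1 to 10 µM for 24 to 72 hours, measuring caspase activation, and choose a dose that causes apoptosis without disintegration. Wash well to limit carryover.
2. Standardise handling. Macrophages settle onto spheroids in round wells, and transfer dislodges them unevenly, especially from ragged surfaces. Use wide-bore tips and identical washes, and compare counts before and after transfer.
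3. Fix the readout. Imaging 60 microns samples different fractions of differently sized spheroids. Normalise to imaged surface area, or dissociate pools of about eight for flow cytometry with CD45 and counting beads. Include treated spheroids without macrophages, because doxorubicin fluoresces and could mimic your dye.
4. Even out the macrophages. Keep differentiation time and lifting constant, and add 5,000 live cells, remixing often.

Pilot this with spare cells or THP-1 macrophages, comparing four and 24 hours, since four mostly measures attachment. If replicates tighten, use the buffy coat with 12 to 16 spheroids per condition, treating each donor as one replicate. If they don't, freeze the monocytes in aliquots until the assay is ready.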